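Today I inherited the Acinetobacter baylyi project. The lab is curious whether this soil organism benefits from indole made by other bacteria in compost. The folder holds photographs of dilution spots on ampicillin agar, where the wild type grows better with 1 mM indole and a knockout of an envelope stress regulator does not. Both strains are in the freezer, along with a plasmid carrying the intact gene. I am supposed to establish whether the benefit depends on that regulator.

A spot grows when enough cells cope with everything in the agar, indole included. Indole may both induce defences and impose stress, and a knockout could alter that balance. That explanation is unproven, but the practical worry stands: this mutant might be protected at a concentration nobody poured. Repeating 1 mM, even with gentler ampicillin, would not tell me.

First I'll find an ampicillin dose for each strain that cuts growth sharply, and about equally, without indole.

Then comes the part that matters most. Each strain gets 0, 0.1, 0.25, 0.5 and 1 mM indole, on both ampicillin and plain agar, making ten plates. Indole vapour can protect neighbouring plates, so every concentration needs its own container. I'll spot serial dilutions and always read at 24 hours, since small doses can be consumed within hours.

With N(a,i) as the viable count at ampicillin dose a and indole dose i, I'll plot P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. Empty spots go in as detection limits, and I'll mark any dose where indole itself hurts growth.

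Should the mutant stay unprotected, I'll widen the series to 0.05 mM and, if it copes, 2 mM, and try ampicillin a step either side. Odd lone colonies get regrown without either compound and retested, in case they are stably resistant.

If protection repeats at any dose, the regulator isn't strictly required. A peak that has moved suggests a changed effective dose, while a shorter peak suggests a contribution. I can argue for a requirement within my range only if the curve is flat at all tolerated doses and the plasmid restores protection.

What is known about these shifts is qualitative and largely from Pseudomonas aeruginosa, so I must measure whether A. baylyi shifts at all. Today's entry can only say that protection was undetected at 1 mM.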